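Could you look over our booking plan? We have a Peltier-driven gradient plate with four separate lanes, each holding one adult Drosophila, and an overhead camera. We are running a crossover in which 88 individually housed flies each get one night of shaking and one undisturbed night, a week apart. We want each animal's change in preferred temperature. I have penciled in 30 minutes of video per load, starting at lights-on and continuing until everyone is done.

These readings arise as each fly explores its lane and settles, which takes a lone fly about three minutes. The rest of your video adds little about preference. Half-hour runs come from group assays, and your 22 loads would take over eleven hours. Meanwhile, preference would climb with time of day, and shaken flies would sleep off the effect, which can vanish within two hours.

Photograph each load once, at three minutes, and convert positions to temperatures using a contact-probe calibration. You need no tracking. Capacity is lanes × window ÷ (trial + handling), so with two minutes for reloading, you can fit 4 × 120 ÷ 5 = 96 flies into two hours.

Use the same window in both weeks, mix conditions within loads, and stagger the shaking so that every fly has the same brief recovery.

Evidence for this timing is limited, and your plate is different. First compare 3, 10 and 20 minutes with about a dozen spare flies each. Extend the trial only if drift matters against a shift of 1–2°C.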